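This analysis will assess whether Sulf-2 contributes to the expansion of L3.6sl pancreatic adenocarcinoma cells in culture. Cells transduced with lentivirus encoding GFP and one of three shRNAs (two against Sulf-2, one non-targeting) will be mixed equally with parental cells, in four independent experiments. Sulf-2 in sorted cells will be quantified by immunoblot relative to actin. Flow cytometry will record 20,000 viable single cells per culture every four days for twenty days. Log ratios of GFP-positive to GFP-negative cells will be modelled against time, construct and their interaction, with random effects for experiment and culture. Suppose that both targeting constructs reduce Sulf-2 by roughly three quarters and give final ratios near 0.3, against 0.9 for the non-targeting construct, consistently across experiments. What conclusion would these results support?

Transduction or GFP expression could itself slow growth, allowing parental cells to take over regardless of Sulf-2. To explain the result, that burden would have to lower the ratio from 1 to about 0.3. The non-targeting cells carry the same vector and marker yet finish at 0.9, so the burden is small and is accounted for by the construct-by-time comparison.

Off-target shRNA toxicity is also possible, but two different sequences would have to cause similar unintended deficits while giving similar knockdown. That is less likely than a shared effect on Sulf-2, although rescue with an shRNA-resistant construct would strengthen the attribution.

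Because Sulf-2 can be secreted, parental neighbours might supply it to silenced cells. Such sharing would shrink the difference, so it cannot explain the depletion and is evidently insufficient to prevent it.

The results would support the conclusion that Sulf-2 contributes to L3.6sl expansion in culture, with a benefit at least partly confined to the cells producing it. Knockdown leaves a threefold relative deficit after twenty days, corresponding to a net growth rate lower by roughly 0.055 per day, or about 1.6 fewer doublings overall. The assay does not distinguish slower division from increased death.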